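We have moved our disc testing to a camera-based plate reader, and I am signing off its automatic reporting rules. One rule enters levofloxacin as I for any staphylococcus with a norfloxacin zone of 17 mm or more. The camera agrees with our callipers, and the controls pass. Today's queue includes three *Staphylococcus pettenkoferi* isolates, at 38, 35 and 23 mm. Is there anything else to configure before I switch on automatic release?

Add a species exception, and hold the 23 mm isolate. *S. pettenkoferi* usually gives about 36 mm, so a levofloxacin-resistant isolate can shrink into the low twenties and still satisfy your rule. Accurate imaging and passing controls cannot expose a cutoff that suits the species poorly.

1. Make the software wait for a species identification.
2. For this species, have passing zones below about 30 mm order a levofloxacin minimum inhibitory concentration (MIC) and block the inferred result.
3. Following EUCAST version 15, map MICs above 1 mg/L to resistant, and those above 0.001 up to 1 mg/L to I. Use "not determined", with a reason, if testing is unavailable.
4. Route conflicts to a second MIC method, and let confirmed resistance overwrite the screen.
5. Release the other two isolates, but consider MICs if levofloxacin might treat bloodstream or bone infection.

Keep the 30 mm setting editable, because it is unvalidated and the evidence is thin. Plot your reader's zones against MICs for this species, one isolate per patient, and move the setting to the main cluster's lower edge.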